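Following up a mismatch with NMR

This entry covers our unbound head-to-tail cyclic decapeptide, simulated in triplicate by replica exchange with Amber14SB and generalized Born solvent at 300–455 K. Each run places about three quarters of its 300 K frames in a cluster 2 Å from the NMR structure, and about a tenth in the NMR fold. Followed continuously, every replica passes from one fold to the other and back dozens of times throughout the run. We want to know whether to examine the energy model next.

Agreement between repeats misleads when they all sit behind one barrier, such as a coupled flip of neighboring ψ angles. Transitions are then absent or go only one way. Here every replica repeatedly enters and leaves the experimental fold, so the ordinary reading holds: this model prefers the other conformation. Go ahead and examine it, with no need for a hotter ladder.

1. Discard the first 10% of each run and keep the 300 K frames. This limits the influence of the starting coordinates and selects the temperature of interest.
2. Calculate both fold populations in each run and report their spread. With frequent passage between the folds, the repeats give a meaningful estimate of uncertainty.
3. Compute ΔG = −RT ln(p_NMR/p_other). The present populations put the NMR fold about 1.2 kcal/mol higher, so a modest energy error could explain the mismatch.
4. Confirm that the simulated protonation states, solvent and temperature correspond to the NMR sample. A different condition can shift a real equilibrium.
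5. Compare ensemble-averaged distances and couplings with the measurements. A single fitted structure can conceal a mixture, so the raw observables are the fairer test.
6. If the conflict remains, change the solvent treatment while retaining Amber14SB. Start with another implicit model, since explicit water is far more expensive and is not reliably better.
7. Separately, change the force field while retaining the original solvent. The preference belongs to the whole model, and separate changes show which part it is sensitive to.
8. Verify that each new setup still moves between the folds in both directions, then recalculate ΔG and the NMR observables. New parameters can alter barriers as well as stabilities.
9. Report the original mismatch as an equilibrium preference of Amber14SB with this solvent model. Include the transition counts, because they justify that conclusion.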